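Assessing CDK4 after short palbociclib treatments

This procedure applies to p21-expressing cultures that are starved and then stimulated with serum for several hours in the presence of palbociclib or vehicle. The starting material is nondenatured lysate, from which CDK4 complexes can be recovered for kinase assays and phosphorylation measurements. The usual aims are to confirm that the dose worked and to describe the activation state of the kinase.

1. Harvest in G1, as timed by DNA labeling, and set the dose by whole-lysate phospho-T826 pRb over total pRb. Washed precipitates should lack the drug, so they cannot establish cellular inhibition.
2. Precipitate cyclin D1, cyclin D3 and p21 separately from each lysate. Most complexes initially contain p21, but treatment apparently leaves active ones p21-free, so these pull-downs are not interchangeable.
3. Calculate activity per recovered CDK4 and the T172-phosphorylated fraction, which is the most acidic two-dimensional gel spot over total CDK4. Report CDK4, cyclin and p21 recovery, because ratios conceal redistribution.
4. Expect both measures to fall in p21 precipitates and persist in cyclin precipitates. Do not increase a dose that already suppresses cellular phospho-pRb. The p21 decrease alone is nonspecific, since CDK2 and CDK7 inhibitors also cause it.
5. Include roscovitine throughout stimulation to demonstrate a detectable loss of cyclin-bound phosphorylation.
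6. Check that active cyclin D1 complexes remain after p21 depletion. The supporting evidence is qualitative and from one cell line, so verify the pattern in yours.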